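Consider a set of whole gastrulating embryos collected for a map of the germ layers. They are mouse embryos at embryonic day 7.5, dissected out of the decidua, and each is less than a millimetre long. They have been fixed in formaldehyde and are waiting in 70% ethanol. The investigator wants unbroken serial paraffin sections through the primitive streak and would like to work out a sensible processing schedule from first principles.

Begin with what an intact section requires. Wax must support the tissue throughout, and it mixes with neither water nor ethanol. Alcohol must therefore replace water, and xylene must replace alcohol, before wax can enter.

The time for diffusion scales roughly as t ≈ L²/D, where L is the distance to the deepest point and D is the effective diffusion coefficient. Thin specimens thus clear quickly unless their contents slow the exchange. Once it is complete, further xylene mainly adds a risk of brittleness.

Packed yolk may be such an obstacle. That is the untested explanation for why Xenopus blastulae and gastrulae reportedly section better after 12–16 hours of clearing. These gastrulae, however, are from a mouse. They are nourished by the mother and consist of thin cell layers with no mass of yolk platelets, so size is a fair guide.

It follows that the conventional short schedule is right. Dehydrate through graded ethanol, clear just until translucent, typically within about 10–20 minutes, then infiltrate and embed as usual. Cut a spare embryo to confirm that it ribbons cleanly.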